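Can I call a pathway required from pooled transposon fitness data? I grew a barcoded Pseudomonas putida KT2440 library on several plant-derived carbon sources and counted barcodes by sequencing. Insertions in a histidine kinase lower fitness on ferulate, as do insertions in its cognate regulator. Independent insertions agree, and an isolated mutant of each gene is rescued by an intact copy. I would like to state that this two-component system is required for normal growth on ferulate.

So far, you can say that disrupting either gene lowers fitness. To make the claim about the system, you need a strain missing both, which a library with one insertion per cell does not reliably supply.

Your mutants may each still make the other protein. A stranded kinase can potentially phosphorylate other regulators, and a stranded regulator may be activated by other donors with nothing to reset it. Both mutants could therefore grow poorly while a cell with neither protein grows well. Independent insertions can all reproduce that imbalance, and complementation corrects it while also restoring function, so neither check separates the explanations.

1. Construct an unmarked, in-frame double deletion and matching singles, removing all functional domains. This also avoids effects of the transposon on nearby genes.
2. Restore the missing gene to each single and both genes to the double, close to native expression. Prepare empty-vector versions of the parent and all three deletions.
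3. Measure everything together on ferulate, for example by competing barcoded strains in replicate pools. Decide beforehand what fitness loss matters, and compare the double directly with the parent and each single.
4. Base your claim on the double. If it loses fitness and the two genes rescue it, your statement stands. If its confidence interval excludes a meaningful loss, the system is dispensable in this assay, although redundancy or a role elsewhere remains possible. A large p-value alone does not establish normal fitness.
5. If the singles alone suffer, put each gene back into the double by itself. A returning defect points to the lone protein, and a version with its phosphorylation site mutated tests whether phosphate transfer matters. Check transcript levels of the remaining partner and flanking genes too.
6. If you follow up with RNA-seq, take candidate targets from the double versus the parent, and regard changes seen only in singles as possible side effects.

The evidence behind this concern is narrow, and the cross-talk mechanism is unproven. Your interpretation may well be right, and the double deletion is how you check.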